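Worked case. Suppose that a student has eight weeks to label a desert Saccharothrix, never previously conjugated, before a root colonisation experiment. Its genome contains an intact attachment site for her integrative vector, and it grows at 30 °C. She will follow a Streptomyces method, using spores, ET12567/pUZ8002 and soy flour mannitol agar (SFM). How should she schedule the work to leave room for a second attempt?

A missing integration site is the obvious concern in another genus, but the genome sequence answers it.

The weakness of the timetable is that its fallback repeats a method never validated in this organism. Repetition protects against accidents, whereas a mismatch between organism and conditions returns every time.

Within Streptomyces, the mating agar alone can separate success from total failure: casein starch agar can give exconjugants where SFM gives none. The cause is unknown, so in Saccharothrix this is only a suspicion. If it applies, however, two rounds on SFM would consume most of her time and wrongly suggest that the vector is unusable.

She should put the comparison into the first round. After a week or two preparing spores and checking antibiotic sensitivity, she should mate on both agars, each with 10 mM MgCl₂. Each should also be tried with the methylating donor S17-1, which can give over ten times the yield in Streptomyces. Plates need at least ten days, followed by a week for restreaking and PCR. Late, glossy colonies without spores should be included, on selective agar free of added magnesium or calcium. Any second round should use whichever combination gives the most confirmed clones.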